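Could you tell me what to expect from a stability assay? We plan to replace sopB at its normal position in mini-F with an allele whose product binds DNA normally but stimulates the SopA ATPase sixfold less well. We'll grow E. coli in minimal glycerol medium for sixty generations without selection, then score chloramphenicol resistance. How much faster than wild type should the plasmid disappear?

You are judging one molecular activity by a distant outcome, with everything else in its accustomed place. Such outcomes can stay near perfect while the activity behind them falls a long way. Virologists meet this when cells given extra replication proteins report normally despite receiving less reporter genome, probably because machinery is no longer scarce.

Your forgiving condition is having the partition genes on the same plasmid as their centromere. Nobody knows why this is so tolerant, but expect almost full stability, which could persuade you that partition is unharmed.

Since that layout hides substantial defects, test a second one too. Put the whole operon on a low-copy pSC101 vector under a lac promoter, in a host without Lac repressor. Add a test plasmid carrying sopC but no partition genes or killing system. Confirm that wild type stabilizes it and empty vector doesn't, then measure loss while selecting only for the supply vector. There, an allele like yours can raise loss a few hundredfold.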